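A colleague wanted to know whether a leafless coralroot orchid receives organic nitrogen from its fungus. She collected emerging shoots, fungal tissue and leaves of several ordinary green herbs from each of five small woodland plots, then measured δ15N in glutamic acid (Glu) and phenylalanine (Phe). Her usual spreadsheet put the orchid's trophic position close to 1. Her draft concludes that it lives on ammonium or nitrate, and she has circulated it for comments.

The conclusion does not follow. The spreadsheet assumes that Phe keeps the δ15N of its source. In a fungus-fed plant, Phe can end up roughly 10–20‰ above the fungus while Glu hardly moves. The fungus has already raised Glu, so subtracting Phe from Glu cancels the signal and makes the orchid look autotrophic.

She can reanalyse the existing data. Within each plot, she should calculate ε = orchid δ15N − mean herb δ15N, once for Glu and once for Phe. Next, she should calculate orchid minus fungus for each compound. Organic uptake is supported if both ε values are positive beyond the scatter among herbs and Phe exceeds the fungal value by more than Glu does.

As checks, the fungus should have a trophic position around 2–3, and the conclusion should be compared with bulk δ13C, δ15N and nitrogen concentration. The revised draft should acknowledge that it compares shoots with leaves, that the expected fungal offsets rest on little evidence, and that proof of transfer needs tracers.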